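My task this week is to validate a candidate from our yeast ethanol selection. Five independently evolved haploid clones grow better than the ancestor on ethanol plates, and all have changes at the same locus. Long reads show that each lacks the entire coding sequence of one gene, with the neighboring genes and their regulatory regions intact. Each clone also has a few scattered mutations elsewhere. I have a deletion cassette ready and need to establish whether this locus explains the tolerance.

Would a knockout represent what evolved? I would doubt that with start losses, early stops or frameshifts, which might leave some function and can behave oppositely to a deletion. These clones have no coding sequence left, so deleting the gene reproduces their change.

I will go ahead with the cassette in the ancestor, control for the marker, and spot tenfold dilutions beside the ancestor and evolved clones on the selecting ethanol medium and unstressed medium. If the knockout matches the clones, loss of this gene is sufficient.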